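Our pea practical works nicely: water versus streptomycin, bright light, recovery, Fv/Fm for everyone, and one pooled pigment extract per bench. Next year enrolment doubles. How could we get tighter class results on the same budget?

I'd keep the experiment and put the effort into paired samples, even lighting and a shared class analysis. Doubling enrolment helps you here, since twice as many independent replicates cuts the standard error by about 30%.

1. Pair the treatments within plants. Give one leaflet of a pair water and the other streptomycin, using the same node on plants of the same age. Analysing the differences removes much of the variation between plants.

2. Prepare the material centrally. Use one batch of solution and your existing concentration and feeding time, since uneven uptake is a likely source of scatter.

3. Map the light field. Mark positions within about 10% of the target intensity and put each pair side by side. A fan or a clear water tray as a heat filter helps keep temperatures even.

4. Fix the timings. Measure Fv/Fm before exposure, afterwards and after recovery, with the same 20 minutes of dark adaptation each time. Recover in dim light, around 20 to 50 µmol photons per square metre per second, because repair is poor in darkness. Stagger benches so that fluorometer queues don't become extra recovery time.

5. Keep pigment costs flat. Retain the present number of extracts, with more students contributing equal numbers of discs to each. Keep treatments and time points separate, and count each pool as one replicate. Separate pools matter even when Fv/Fm matches, because streptomycin can still modestly slow zeaxanthin clearance during recovery. If you run HPLC, express zeaxanthin as a fraction of the xanthophyll cycle pool to cancel extraction losses.

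6. Use one class spreadsheet. Record plant, bench, instrument and actual times, and agree exclusions beforehand, such as wilting or a starting Fv/Fm below 0.78. Plot the mean paired difference with its confidence interval.

If fluorometer time is the bottleneck, have students work in twos on one leaflet pair, or run two sessions with both treatments in each. Before term, rehearse with six pairs to check how many readings really fit into the session.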